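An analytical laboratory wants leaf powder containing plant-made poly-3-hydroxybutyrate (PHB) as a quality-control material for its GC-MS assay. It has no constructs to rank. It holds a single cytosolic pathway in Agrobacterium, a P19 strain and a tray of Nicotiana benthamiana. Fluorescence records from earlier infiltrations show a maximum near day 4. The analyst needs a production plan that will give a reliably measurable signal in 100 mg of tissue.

Polymer content reflects all the synthesis that has occurred up to harvest, whereas a reporter indicates how much protein is present now. Let E(t) be the amount of active pathway enzyme and k the effective output per unit of enzyme. Neglecting losses and treating k as constant gives

P(T) = k × ∫ E(t) dt, integrated from day 0 to harvest day T.

At the peak of E, much of this integral still lies ahead. Because cytosolic synthesis is slow, P can remain below detection on days 3–5. Harvesting then to forestall toxicity risks producing a blank powder.

The expression offers two ways to raise P: increase T, and replenish E. Accordingly, infiltrate marked areas on day 0, repeat in those areas on day 5 using the same freshly cultured mixture, and harvest on day 13. Process pathway-free leaves identically, and accept the batch only if it exceeds them and the quantification limit.

This simple model does not establish the best date or how much the repeat contributes. To find out, sample intermediate days with and without it.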